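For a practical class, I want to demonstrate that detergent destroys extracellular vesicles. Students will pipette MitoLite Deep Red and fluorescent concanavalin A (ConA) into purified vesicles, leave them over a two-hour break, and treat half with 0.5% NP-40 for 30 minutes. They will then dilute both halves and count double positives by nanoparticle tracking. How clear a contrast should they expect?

A demonstration of loss needs a good starting signal, and yours relies on two dyes settling on the same particles at once. Dyes aimed at different molecules can still clash there, perhaps by physical obstruction or by quenching.

The cause is undecided for this pair, but the effect can be severe, with ConA leaving MitoLite barely detectable. Your students may find almost no double positives in either half, and decide that the detergent did nothing or that there were no vesicles.

Have them add MitoLite before the break and ConA partway through. Use 1 µL of MitoLite for 10 µL of vesicles at roughly 1 × 10¹⁰ particles/mL, kept dark at room temperature. An hour is a sensible first try before adding 1 µL of ConA, unwashed, for the remaining hour. Double positives should then be visible in the untreated half and disappear with detergent, though much ConA signal may survive.

Rehearse with the class preparation, including each dye alone at the same concentration and exposure. Compare each channel's share of the scatter count with its single-stain value, and if the loss is greater than the spread between replicates, try postponing the ConA or cutting its dose.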